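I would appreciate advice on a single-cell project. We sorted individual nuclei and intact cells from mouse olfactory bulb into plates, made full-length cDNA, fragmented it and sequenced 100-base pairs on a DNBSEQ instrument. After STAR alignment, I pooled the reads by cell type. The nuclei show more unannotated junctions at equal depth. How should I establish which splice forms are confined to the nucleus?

Ordinarily you would require canonical motifs, good overhangs and detection in many cells, but junctions invented by the aligner can pass all of these. STAR sometimes splits a mismatched, unspliced read between neighboring repeats, whichever instrument produced it. Nuclei are rich in repeat-laden intronic RNA, the same material that makes depleted brain libraries several times more vulnerable than poly(A) ones.

Run EASTR on each pool before counting or assembly, and on any guide annotation. It aligns the 100-base windows around both splice sites and keeps junctions with dissimilar flanks. For the others, it counts genomic hits for 30 bases from each matching segment and for a 30-base hybrid of the joined exonic ends. Similarity spanning both sites in register is flagged when both segments are multicopy or the hybrid maps unspliced. Other matches need about ten hits per segment, with likely duplicated exons retained.

Remove flagged alignments, report the fractions for nuclei and cells, and recount distinct junctions. The flags are predictions, so check that they are mostly unannotated and score poorly in SpliceAI. Pursue only the remaining nuclear excess.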